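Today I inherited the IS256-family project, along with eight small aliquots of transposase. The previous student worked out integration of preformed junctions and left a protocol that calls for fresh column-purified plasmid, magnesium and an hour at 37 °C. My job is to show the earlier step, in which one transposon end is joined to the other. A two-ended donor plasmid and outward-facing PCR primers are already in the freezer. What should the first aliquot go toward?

It should go toward comparing donor topologies. Borrowing the integration recipe would give me supercoiled donor, but one enzyme can want supercoils in its target and fail to join ends detectably when its donor has them. So my main reaction gets plasmid opened at a single backbone site, away from the ends and their flanks, before it meets transposase. A matched supercoiled reaction runs alongside and is digested once stopped. Metals and temperature can wait. The precedent is only one enzyme, so I will let the paired PCRs tell me about mine.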